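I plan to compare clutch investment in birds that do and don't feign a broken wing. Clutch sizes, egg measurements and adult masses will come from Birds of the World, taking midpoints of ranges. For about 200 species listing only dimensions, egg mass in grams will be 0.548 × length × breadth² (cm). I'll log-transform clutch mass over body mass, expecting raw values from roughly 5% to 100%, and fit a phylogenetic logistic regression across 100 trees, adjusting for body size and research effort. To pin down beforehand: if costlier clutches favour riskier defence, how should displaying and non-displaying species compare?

A broken-wing display puts the parent at some risk in order to protect the current brood. If that risk is more worthwhile when the clutch is expensive to replace, the probability of displaying should rise with clutch mass relative to body mass.

Using one coefficient for about 200 species does introduce error, because eggs differ in shape and density. However, the true coefficient generally lies within a few per cent of 0.548. Even a 5% error would only move a clutch from 40% of body mass to 38% or 42%. On the natural log scale that is about 0.05, against a span of about 3 for the twentyfold range I expect. Noise this small will barely weaken the slope. To create an association, the error would have to track display behaviour after allowing for ancestry and body size, and even then it could only produce a difference of a few per cent. The single coefficient is adequate.

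The prediction is that displaying species will have heavier clutches for their body mass than non-displaying species of similar size, ancestry and research coverage. With display coded as 1, the coefficient on log relative clutch mass should be positive, with an interval that excludes zero when uncertainty is pooled across the 100 trees.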